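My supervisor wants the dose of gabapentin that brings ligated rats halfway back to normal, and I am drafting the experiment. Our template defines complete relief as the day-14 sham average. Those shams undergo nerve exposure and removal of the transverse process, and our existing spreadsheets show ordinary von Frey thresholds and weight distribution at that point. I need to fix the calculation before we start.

My dose depends on what counts as normal. These shams could still overreact to strong forces on the operated side, which neither spreadsheet measure would reveal. I will add naive rats and score response intensity far above threshold, preoperatively and on day 14 before dosing. Then I will compare sham and naive changes in area under that upper stretch of the curve. If shams rise more, matching them is incomplete relief, and naive rats must define normal. Laboratories disagree about this effect, so our own animals must settle it.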